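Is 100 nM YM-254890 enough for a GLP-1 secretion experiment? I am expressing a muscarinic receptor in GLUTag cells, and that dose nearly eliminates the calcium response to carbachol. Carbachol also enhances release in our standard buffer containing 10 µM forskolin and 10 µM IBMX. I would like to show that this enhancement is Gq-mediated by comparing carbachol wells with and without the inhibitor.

Comparing those wells is common practice, but YM lowers forskolin/IBMX-induced release in GLUTag cells regardless of your receptor, even at 100 nM. A drop would therefore not establish Gq dependence.

Keep your dose and stimulate with 300 nM PMA (a phorbol ester that activates protein kinase C) instead, since YM spares that secretion. Run PMA with and without carbachol under both vehicle and YM. Verify that PMA alone holds steady and that carbachol still adds something. If carbachol's percentage boost over its matching PMA control shrinks with YM, that supports Gq.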